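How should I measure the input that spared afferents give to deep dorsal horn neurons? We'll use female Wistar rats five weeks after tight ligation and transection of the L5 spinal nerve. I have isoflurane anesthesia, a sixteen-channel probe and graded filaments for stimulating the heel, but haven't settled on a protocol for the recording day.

Best answer: Your neurons collect from several routes, so you can only name the source by ruling the others out. An old cut is weak grounds for doing that, because living axons can find a way around an obstruction while you wait.

For you, the supposedly closed route is L5. If it carries heel input again, those spikes will be added to the spared total and make it too large.

This does happen in rats. A new strand, nearly transparent at first, can skirt a perfectly tight knot, carrying sciatic volleys by two weeks and reaching the paw by three to four. At five weeks you need to interrupt it afresh.

Expose the ligature and examine its ventral face under a dissecting microscope. Collect a first series of heel responses. Then free the stump, sever it and all new growth at the original injury site, and repeat the series. Compare the two cautiously, because the cut also removes nearly all spontaneous L5 activity, which may change how excitable your neurons are.

Leave verification until last, as it is destructive. Record from centrally cut L5 dorsal root filaments, 30–50 µm thick, across most of the root while stimulating the sciatic nerve. If none responds, use the second series as your measure of spared input.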